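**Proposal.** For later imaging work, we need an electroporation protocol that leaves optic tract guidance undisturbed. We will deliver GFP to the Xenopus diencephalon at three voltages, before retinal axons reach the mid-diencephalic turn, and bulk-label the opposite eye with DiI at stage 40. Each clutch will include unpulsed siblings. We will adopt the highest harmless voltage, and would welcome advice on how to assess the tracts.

**Review.** You intend to certify something as unharmed by looking at a mass of units together. The danger in doing so is choosing a score that is already pressed against its limit, where sizeable changes barely register. Immunologists encounter this with proteins densely coated in a small chemical group. B cells recognising that group dominate so completely that a gene's influence on their competition goes unseen.

Your equivalents would be tectal arrival and tract length, which peak once some axons complete the route. Turn angle also describes only those that pass. If pulsing disturbs the tissue's cues, these scores would probably flatter it, and you could build damage into every later experiment.

A failing choice point often holds back many axons while letting the others through on a normal course, so assess thinning. For each well-filled brain, measure W1 across the tract at the turn and W2 at the widest place beyond it, working blind with fixed rules for edges. Compare W2/W1 with siblings, which should lie near 1. Enter zero when axons reach the turn but none pass, and tally tracts that never reach it separately. Record misrouting too, and accept a voltage only if both route and ratio stay close to controls.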